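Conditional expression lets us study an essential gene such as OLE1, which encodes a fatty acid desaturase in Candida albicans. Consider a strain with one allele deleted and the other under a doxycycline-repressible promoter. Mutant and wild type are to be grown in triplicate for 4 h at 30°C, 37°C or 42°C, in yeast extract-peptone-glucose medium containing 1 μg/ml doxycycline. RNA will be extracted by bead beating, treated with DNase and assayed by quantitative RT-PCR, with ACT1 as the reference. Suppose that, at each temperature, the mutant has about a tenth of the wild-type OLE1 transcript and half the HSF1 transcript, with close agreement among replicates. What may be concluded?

Doxycycline deserves a thought, since a drug that stressed the cells could alter heat shock gene expression by itself. However, 1 μg/ml is a low dose for Candida, well below the concentrations usually associated with effects on iron availability or growth. Your wild type also receives the same dose at every temperature. The drug would have to halve HSF1 selectively in the mutant, by a route unrelated to OLE1, which is unlikely.

The reference gene is another consideration, because ACT1 can vary with temperature and growth. Comparing strains within each temperature removes the shared heat effect. To create the HSF1 result, ACT1 would have to double in the mutant at all three temperatures. Slower growth from a shortage of unsaturated fatty acids would more plausibly lower ACT1, which would understate the reduction.

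You can conclude that repression works, leaving about 10% of the wild-type OLE1 transcript after four hours, and that this depletion is accompanied by a roughly twofold fall in HSF1 transcript at 30°C, 37°C and 42°C. The reasonable reading is that normal OLE1 expression is needed, directly or indirectly, for full HSF1 expression, with or without heat shock. These measurements do not establish a change in Hsf1 protein or activity, or identify the connecting mechanism. If you want to pursue that, testing whether an unsaturated fatty acid supplement restores HSF1 transcript would be the natural next step.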